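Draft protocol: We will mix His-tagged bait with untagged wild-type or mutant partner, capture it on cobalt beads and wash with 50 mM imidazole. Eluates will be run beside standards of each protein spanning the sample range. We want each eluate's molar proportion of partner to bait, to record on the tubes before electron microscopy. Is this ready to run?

Comments: Unequal staining is the obvious concern, but each protein has its own standards. A subtler one is that the divisor may respond to the variable under test, which can disguise differences between samples. Bound partner can increase bait recovery through imidazole washes, making a mutant's binding seem nearer to wild type's.

That error arises only when the ratio is taken as a measure of binding. You are asking what each tube contains, and any extra bait retained really is in the tube. Go ahead as written.

1. Capture, wash and elute both samples.
2. Convert each band to picomoles using its own standards.
3. Divide partner by recovered bait, and record that as the eluate's composition.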